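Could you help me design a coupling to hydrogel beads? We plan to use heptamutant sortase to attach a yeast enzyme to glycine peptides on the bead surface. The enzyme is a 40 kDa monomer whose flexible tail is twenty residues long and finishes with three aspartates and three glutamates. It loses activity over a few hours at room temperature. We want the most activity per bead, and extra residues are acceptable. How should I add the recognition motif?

Start with the residues that the motif will be joined to. A long, mobile tether brings a site within an enzyme's reach, but the enzyme must still bind it, and the flanking sequence can make that harder.

If you appended the motif directly, its flank would be six acidic residues. Such a cluster may discourage the motif's leucine from entering sortase's hydrophobic pocket, though that explanation is unproven. A short coupling would then leave much of your enzyme in solution, while a long one would cost activity. Either could persuade you that the beads have poor capacity.

In solution, an acidic run right before the motif can make ligation sluggish despite a disordered tail. One glycine between them permits over 90% conversion in four hours, whereas a ten-residue glycine-serine spacer permits completion within 30 minutes. Since your enzyme is short-lived and need not be strictly native, use the ten-residue spacer, followed by the motif and its customary extra glycine.

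Those times apply to a 200-fold excess of free triglycine, and I can only suspect that the benefit carries over to beads. Try a small room-temperature batch at your intended bead loading, starting with 50 µM enzyme and 10 µM sortase. Wash and assay a portion every 30 minutes for four hours, and use the time at which bound activity peaks.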